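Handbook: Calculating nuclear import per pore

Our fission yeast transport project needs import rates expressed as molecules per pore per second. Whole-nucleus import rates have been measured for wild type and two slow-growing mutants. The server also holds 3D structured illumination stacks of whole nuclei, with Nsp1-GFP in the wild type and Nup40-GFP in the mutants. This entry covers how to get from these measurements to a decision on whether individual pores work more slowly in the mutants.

First obtain comparable pore counts. Different tagged nucleoporins give reproducibly different counts, so dividing by the existing numbers could turn a marker offset into an apparent transport defect.

1. **Put Nup40-GFP into wild type.** Establish its baseline over independent replicates, with the Nsp1-GFP strain alongside. The offset must be measured because neither brightness nor subcomplex membership predicts it.
2. **Reimage the mutants with this control in every experiment.** Counts vary between replicates even with one tag. Match cell cycle stages, since pores accumulate through interphase.
3. **Detect spots.** Record the brightest voxel, mask a spheroid 320 nm wide and 625 nm deep, and repeat down to 25% of the nuclear maximum. Inspect the detections, then fix the settings so that all strains are treated alike.
4. **Divide count by convex hull area,** because bigger nuclei carry more pores. Drop up to 10% of spots as strays if this raises the fraction on the hull. Hulls are unreliable for lobed nuclei.
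5. **Divide each density by that experiment's Nup40-GFP control mean.** Report these ratios across replicates. Relative import per pore is the mutant-to-control ratio of import per envelope area, divided by the density ratio.
6. **Correct for merged neighbors.** Simulate known pore numbers with our blur and noise, divide counts by the fraction recovered, and update the ratios. Expect to miss roughly 10–30% at 4–7 pores per square micrometer, and more with clustering. Marker offsets survive this correction, so name the tag beside any absolute rate.
7. **Check background-subtracted nuclear fluorescence per area in unreconstructed images.** If it holds steady while spots decline, pores may be clustered, which would inflate import per pore.

The cause of marker offsets is unknown and the evidence is limited, so rely on step 1 for their size in our hands.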